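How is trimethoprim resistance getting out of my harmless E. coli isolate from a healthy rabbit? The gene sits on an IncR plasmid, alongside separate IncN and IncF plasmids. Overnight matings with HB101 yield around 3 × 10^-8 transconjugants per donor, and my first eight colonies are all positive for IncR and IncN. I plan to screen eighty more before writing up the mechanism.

Share those eighty among HB101, DH5α and a non-K-12 laboratory recipient, all counterselectable and crossed in parallel with four donor cultures. At such low frequencies, one recipient can hide products that another reveals, even if both are recA⁻. This is not seen everywhere, so test it by scoring the gene and every replicon separately for each strain.

Map each product, move it by transformation into a single plasmid-free background, and repeat the mating with a shared recipient and the original. A leap in frequency implicates rearrangement as the initial bottleneck.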